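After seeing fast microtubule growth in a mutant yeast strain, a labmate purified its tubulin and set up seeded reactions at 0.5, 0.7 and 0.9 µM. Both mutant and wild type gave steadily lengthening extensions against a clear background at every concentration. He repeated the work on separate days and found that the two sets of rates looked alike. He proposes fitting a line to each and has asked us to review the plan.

Fit the rates he already has, just as he proposes. For each protein, use v = kC − b, with growth rate v and total tubulin concentration C. Compare the slopes, which reflect apparent on-rates, and compare the rates at each shared concentration. Estimate uncertainty from the independent repeats. The apparent critical concentration is b/k, although the long extrapolation makes it imprecise.

Fast growth in cells can signal tubulin that assembles in solution at the concentrations used for wild type. When that prevents measurable growth from seeds, one searches lower concentrations and, failing that, blends the mutant with wild type. Here, however, the pure mutant elongated steadily against a clear background across the whole wild-type range. The assay is already working, so he needs no search for a lower range, and blending would only obscure a direct measurement.

If the fits agree within their uncertainty, he should report no detectable difference in elongation under these conditions. That is compatible with faster growth in cells, where regulatory proteins and the supply of free tubulin also influence speed.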